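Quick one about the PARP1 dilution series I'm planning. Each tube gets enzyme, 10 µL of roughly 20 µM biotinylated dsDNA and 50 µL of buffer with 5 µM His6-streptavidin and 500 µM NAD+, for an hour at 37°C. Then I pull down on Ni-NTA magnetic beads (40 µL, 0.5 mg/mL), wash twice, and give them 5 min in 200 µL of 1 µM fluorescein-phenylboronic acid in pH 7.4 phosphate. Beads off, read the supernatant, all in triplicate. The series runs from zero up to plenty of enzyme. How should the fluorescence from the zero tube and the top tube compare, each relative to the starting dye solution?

The dye's boronic acid binds cis-diols, so what matters is how many end up on the beads. His6-streptavidin brings down the biotinylated DNA in every tube, but deoxyribose has no cis-diol and streptavidin isn't glycosylated. With enzyme present, DNA-activated PARP1 builds poly(ADP-ribose) on itself, and whatever stays with the captured DNA presents many ribose diols that take dye out of solution.

NAD+ has cis-diols too, and you start with about 25 nmol against 0.2 nmol of dye, so I did wonder about carryover in the zero tube. However, it isn't tethered to the beads, and two washes should dilute it roughly a thousandfold or more. Any dye bound to soluble NAD+ would also stay in the supernatant you read.

The zero tube should therefore read close to the starting dye solution, allowing for slight sticking and dilution. The top tube should read lower than both, with the size of the drop set by how much polymer the beads retain and how tightly it holds the dye.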